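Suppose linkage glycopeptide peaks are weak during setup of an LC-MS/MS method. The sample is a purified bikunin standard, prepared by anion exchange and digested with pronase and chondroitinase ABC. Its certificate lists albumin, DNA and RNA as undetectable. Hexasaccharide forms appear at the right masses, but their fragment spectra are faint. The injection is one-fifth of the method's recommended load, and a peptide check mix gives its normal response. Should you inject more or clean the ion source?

Inject more. The normal response to the check mix argues against a dirty source, while the small load is a straightforward explanation for faint spectra.

Weak hexasaccharide signals need different handling when the chains have been enriched from conditioned medium. Nucleic acids can accompany those chains through anion exchange and inhibit chondroitinase ABC. In pronase-digested material from rat insulinoma cells, this can leave mostly octasaccharides. Such samples call for nuclease treatment, heating and washing ahead of the lyase.

Your standard also went through anion exchange, but its certificate shows that it is free of DNA and RNA. A nuclease would have nothing to remove, and the cleanup would take about three hours and could lose short chains.

Raise the injection to the recommended load, keeping the other settings fixed. Check that precursor intensity rises and that the fragments now support each assignment. Longer remnants can stay in the mass list, since searching for them uses no sample. Keep the existing digestion and rerun at full load.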